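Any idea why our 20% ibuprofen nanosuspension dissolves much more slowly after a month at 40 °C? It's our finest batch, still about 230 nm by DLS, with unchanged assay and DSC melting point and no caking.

My best bet is Ostwald ripening. Fine particles are more soluble and feed large, slowly dissolving crystals, especially when warm, so your finest batch may be the most vulnerable. These crystals can settle out unseen by DLS, leaving assay and melting point unchanged. Next is loose aggregation, which slows dissolution but falls apart on dilution for DLS. Ibuprofen is also soluble enough that diluting in water can dissolve particles and distort the size.

Look at it redispersed and undiluted under a polarising microscope at 200× and 500×, then repeat the dissolution with and without brief sonication, alongside a refrigerated retain in the same medium. Confirm size by laser diffraction in ibuprofen-saturated vehicle.

Needles or other large crystals fail the batch whatever DLS shows. They call for less solubilising surfactant, a polymer such as HPMC, cooler storage and possibly gentler milling, so check your coarser batches too. Clusters and recovery after sonication call for more or different stabiliser. If the retain is slow too and free of large crystals, check the medium's pH, to which ibuprofen is very sensitive.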